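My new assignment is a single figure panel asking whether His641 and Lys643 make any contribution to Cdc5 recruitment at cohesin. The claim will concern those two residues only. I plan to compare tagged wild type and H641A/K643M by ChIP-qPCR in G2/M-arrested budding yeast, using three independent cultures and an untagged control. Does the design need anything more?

This allele leaves something like 50–70% of the cohesin-site signal. That would matter if I were measuring total reliance on docking, or attributing the remainder to another pathway. Then I would want W517F/V518A/L530A and an Scc1 alanine mutant.

Here I am asking only whether these two residues contribute, and a reproducible partial drop answers that. Changing other residues would not sharpen the answer. I will make the routine check that soluble protein levels match, and run the comparison as designed.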